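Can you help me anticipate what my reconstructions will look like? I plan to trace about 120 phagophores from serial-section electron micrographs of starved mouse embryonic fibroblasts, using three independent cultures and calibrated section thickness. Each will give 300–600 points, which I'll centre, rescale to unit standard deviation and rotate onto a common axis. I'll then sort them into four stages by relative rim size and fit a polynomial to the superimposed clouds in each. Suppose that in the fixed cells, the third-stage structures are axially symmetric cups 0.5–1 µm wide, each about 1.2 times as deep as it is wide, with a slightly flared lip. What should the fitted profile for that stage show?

I start with what the processing does to one cup. Centring and rotating leave its shape alone, and dividing all coordinates by one overall standard deviation removes size while preserving proportions. Similar cups 0.5 and 1 µm wide should therefore land on top of each other. Scaling each axis separately would distort them, but I read your step as ordinary size normalisation.

Next I wonder about alignment. A cup with these proportions has nearly equal spread along and across its axis, so principal components alone could pick an unreliable direction. However, these cups have a clear opening, and you already need to identify the rim to stage them. The line from the centroid to the rim's centre gives a well-defined axis. With 300–600 points, errors should be a few degrees, whereas it would take tens of degrees to obscure the cup.

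Then I consider whether the fit could lose the lip. The walls are steep, so I would express radius as a function of axial position, or use polar coordinates, since height against radius can have more than one value. A quadratic cannot capture both a rounded body and an outward flare, but a modestly higher order can. With perhaps 30 structures in the stage, there will be roughly ten thousand points to support it. Variation in rim position will soften the flare, but should erase it only if that variation rivals the length of the lip.

I expect the fitted profile to recover the shape you describe: a smooth, elongated cup about 1.2 times as deep as it is wide, with a rounded base, steep sides and a slight outward turn at the opening. The flare may look a little gentler than in individual cups, and the axes will be dimensionless, so the 0.5–1 µm size range will no longer appear.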